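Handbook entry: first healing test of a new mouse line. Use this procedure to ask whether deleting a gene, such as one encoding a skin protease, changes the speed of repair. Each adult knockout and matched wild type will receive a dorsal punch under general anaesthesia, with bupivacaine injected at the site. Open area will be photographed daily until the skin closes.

Injecting every mouse alike seems fair, but wound-site bupivacaine slows early closure and can hide a genotype difference. This is known for one mouse knockout, so allow for it in new lines.

1. Substitute sterile 0.9% saline, because bupivacaine can affect genotypes unequally. Keep general anaesthesia and identical, veterinarian-agreed pain relief.
2. Randomise additional wild types to drug or saline, because results differ between labs. Expect larger early wounds with bupivacaine, which flags a masking risk.
3. Divide areas by their day 0 values. Since closure day misses early delays, judge the gene on the saline groups' days 0–5.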